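Light-activated probes reveal which RNAs a small molecule binds by locking onto whatever they touch. A capture tag built into the probe can bring down enough unrelated RNA to bury the real target, probably because the tag or its linker clings weakly to RNA. Chemists therefore add it after crosslinking.

More generally, a handle meant only for detection can make associations that are then credited to its carrier.

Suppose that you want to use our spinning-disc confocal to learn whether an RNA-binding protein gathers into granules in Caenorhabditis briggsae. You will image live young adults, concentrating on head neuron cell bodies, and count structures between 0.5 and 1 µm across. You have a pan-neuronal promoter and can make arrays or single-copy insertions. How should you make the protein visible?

Any genetically encoded label will be present while the associations you want to measure are forming. If it is even slightly sticky, it can add some. Your fluorophore would be the capture tag, and false granules the unrelated RNA, so counts would run high. Unlike the chemists, you cannot attach a fused tag afterwards, and must choose and test it instead.

In C. elegans neuronal cell bodies, unfused mNeonGreen forms largely immobile foci about 0.8 µm wide, despite being monomeric in vitro. They are prominent from arrays and weaker, but present, at single copy. We suspect the same in your species, though this needs checking.

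Start with single-copy monomeric EYFP, which stays diffuse in C. elegans, and confirm its A206K substitution. Bring a tag-only line matched for promoter, expression and age, which should lack granules. Confirm any granules with a different monomeric fluorophore and an antibody, avoiding mCherry, which also aggregates. Lowering expression or switching termini cannot replace these controls.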